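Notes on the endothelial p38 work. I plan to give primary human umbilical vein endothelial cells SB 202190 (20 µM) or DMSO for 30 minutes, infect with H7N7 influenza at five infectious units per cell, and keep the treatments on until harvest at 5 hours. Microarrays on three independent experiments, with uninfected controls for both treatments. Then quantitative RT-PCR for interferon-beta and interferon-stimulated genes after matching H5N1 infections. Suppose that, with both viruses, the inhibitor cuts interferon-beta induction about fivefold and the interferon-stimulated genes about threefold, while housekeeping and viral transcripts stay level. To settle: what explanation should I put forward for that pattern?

I first want to know whether the usual inhibitor logic transfers from cell lines to these cells. It needs an active p38 pathway, intact interferon signalling and an equal stimulus. Primary endothelial cells have both pathways, and level viral and housekeeping transcripts argue against weaker infection or general transcriptional collapse.

Could another target explain it? At 20 µM, SB 202190 can inhibit kinases such as CK1 and RIPK2, and using two viruses doesn't test selectivity. But those targets would have to account for most of a fivefold effect while p38, which is certainly inhibited and known to support cytokine expression, contributed little. I think that is the less likely reading.

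I also wonder whether the downstream genes show a separate effect. Five hours allows secreted interferon to act, and fivefold less interferon could readily give threefold less response, so I don't need a second mechanism.

I would propose that p38 activity supports virus-induced interferon-beta expression, and that inhibiting it weakens autocrine and paracrine induction of interferon-stimulated genes without reducing viral transcription. I'd confirm the target with an unrelated inhibitor or p38α knockdown, and claim an additional effect on interferon responsiveness only if the drug also blunts added interferon-beta.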